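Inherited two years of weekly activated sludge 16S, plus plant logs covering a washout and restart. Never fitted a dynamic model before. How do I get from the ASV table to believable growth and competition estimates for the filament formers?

I'd fit a small, regularised generalised Lotka-Volterra model with solids loss included explicitly, which needs only regression.

- Classify ASVs against MiDAS. Keep about ten groups, covering your main filaments (such as Microthrix, Thiothrix and Gordonia) and likely competitors, and pool the rest.
- Multiply proportions by MLVSS for approximate biomass, replacing zeros with half a read first. Fitting log-ratios alone assumes constant biomass, so a severe washout may distort growth terms even where interactions hold up. If patchy records force that route, divide the available MLVSS values by their mean, and distrust growth terms if the variance is near or above 1.
- Calculate each interval's change in log biomass per day, then add the loss rate, 1/SRT, including effluent solids. Otherwise washout masquerades as poor growth.
- Ridge-regress this on group biomasses, temperature, dissolved oxygen and loading. With environmental variables centred, the intercept estimates low-density growth under average conditions, and biomass coefficients estimate interactions.
- Test on later blocks of time against both a no-change forecast and a model with only environment and self-limitation. Bootstrap in blocks of six to eight weeks, trusting only stable signs.

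Plot the restart first, because regrowth at low biomass gives your best check on growth rates, unless reseeding drove the rise. Refit without it to see which conclusions depend on that one event, and compare filament trends with SVI and any microscopy.

If interactions don't improve prediction, report the simpler model. Weekly data often support net growth and temperature effects much better than pairwise competition.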